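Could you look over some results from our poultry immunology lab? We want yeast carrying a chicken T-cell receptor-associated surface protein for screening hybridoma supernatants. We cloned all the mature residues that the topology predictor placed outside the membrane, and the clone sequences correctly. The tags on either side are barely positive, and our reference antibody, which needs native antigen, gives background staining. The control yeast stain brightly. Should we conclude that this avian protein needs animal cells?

Flow signals come only from fusions that reach the surface. Predicted extracellular regions can include a hydrophobic membrane-proximal stretch that, like a retained signal peptide, dims both tags and nearly eliminates conformational binding, probably through retention. Before changing hosts, look for such residues outside the fold and remove them, sparing structural cysteines and needed epitopes. Induce both versions three times independently, and divide each geometric mean by the trimmed value. Ratios well below one implicate the boundary. The evidence comes from one mammalian protein, so test it on yours.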